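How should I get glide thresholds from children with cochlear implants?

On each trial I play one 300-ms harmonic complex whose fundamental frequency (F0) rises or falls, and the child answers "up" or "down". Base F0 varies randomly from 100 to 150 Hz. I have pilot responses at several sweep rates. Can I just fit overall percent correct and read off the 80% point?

These responses come from two impressions: which way the sound moved, and how high it was. Listeners tend to call high sounds "up", even when randomizing F0 makes height useless. Steep falls start high, so they can be called "up" too. Pooling hides this, and a constant bias term cannot fix it.

Plot each direction's accuracy against base F0 and rate. Opposite F0 slopes, or worsening steep falls, reveal the problem.

Then switch to odd-one-out trials. Draw one base per trial and build a rise and a fall, both spanning base to base × 2^(rate × 0.3), with rate in octaves/s. Play either as the reference, followed by its copy and its reversal in random order. Ask which differed. Height now favors neither answer.

Test doubling rates from 0.17 to 11 octaves/s, expecting thresholds around 2.5, though that figure rests on limited evidence and children vary widely. Fit each direction separately, allowing generous lapses. Report the rate where d′ = z(P_rising) + z(P_falling) = 0.77, with z the inverse normal function. Your 80% point may lie above a child's plateau.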